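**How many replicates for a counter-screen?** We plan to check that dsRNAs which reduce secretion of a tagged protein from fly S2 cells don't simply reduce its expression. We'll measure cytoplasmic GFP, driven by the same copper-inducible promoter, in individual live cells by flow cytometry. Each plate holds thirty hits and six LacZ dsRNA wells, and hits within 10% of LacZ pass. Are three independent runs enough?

**Best answer:** Most people would worry about unequal cell numbers, but you measure cells individually, so an emptier well won't automatically read dimmer.

I'd look instead at your only baseline being a treatment itself. When a reference moves the readout in the same direction as the test, their difference understates the effect, however often you repeat it. Fungal geneticists meet this when a gene is turned down in the mouse lung and the brain serves as the "on" control. The fungus can suffer there too, probably from overexpression, making the lung deficit look smaller.

If your LacZ wells gave, say, 80% of normal signal, you would pass hits that had lost 28%, and call them secretion genes.

Non-targeting dsRNA can lower expression, possibly through a single off-target match, though how often is unknown. So before fixing replicate numbers, compare LacZ with untreated cells and an unrelated control dsRNA, all induced identically. Get confidence intervals from independent runs, and replace LacZ if it alone is low. Then use that run-to-run scatter to choose enough replicates for intervals well inside 10%.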